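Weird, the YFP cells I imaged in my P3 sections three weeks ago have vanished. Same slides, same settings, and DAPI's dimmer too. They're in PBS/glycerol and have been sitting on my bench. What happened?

Most likely the slides have deteriorated in storage. Plain PBS/glycerol has no antifade and doesn't set, so three weeks of room light and warmth can bleach both fluorophores while DAPI diffuses out. Unsealed mounts can also dry or turn acidic, and YFP is particularly sensitive to low pH.

Since both channels dropped, first image a fresh or reliably bright slide to rule out the microscope. If that's dim too, check the light source and objective. Otherwise, look for air pockets or cloudy medium, which suggest drying or microbial growth.

Then soak one coverslip off in PBS, wash three times for five minutes, restain with DAPI at 1 µg/ml and remount in fresh antifade at around pH 8 to 8.5. If the YFP returns, it was quenched, and you can remount the rest.

If it doesn't, the protein is probably still there, and most anti-GFP antibodies recognise YFP even after bleaching. Block, try a polyclonal at 1:500 to 1:1000 overnight at 4°C with 0.3% Triton, and follow with an Alexa 488 secondary. Go gently, as P3 sections tear easily, and use spare sections if the tissue has degraded.

In future, seal the edges and store slides in the dark at 4°C. Rescued slides should be fine for locating cells, but don't compare their brightness with your original images.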